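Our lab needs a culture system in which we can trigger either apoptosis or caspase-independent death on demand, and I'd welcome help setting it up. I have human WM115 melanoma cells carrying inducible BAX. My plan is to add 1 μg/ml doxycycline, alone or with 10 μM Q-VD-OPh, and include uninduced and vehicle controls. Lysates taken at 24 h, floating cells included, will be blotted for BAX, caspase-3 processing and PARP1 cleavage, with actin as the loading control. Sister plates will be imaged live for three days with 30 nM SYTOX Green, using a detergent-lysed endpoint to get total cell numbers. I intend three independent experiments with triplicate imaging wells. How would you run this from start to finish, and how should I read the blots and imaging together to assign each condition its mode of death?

Doxycycline alone should give apoptosis, and adding Q-VD-OPh should give slower, caspase-independent death, because BAX still permeabilises the mitochondria.

Seed cells the day before so controls stay subconfluent. Add Q-VD-OPh about an hour before doxycycline, match DMSO throughout, and include an inhibitor-only control. Add SYTOX at induction and collect phase and green images every hour or two. Pool floating and attached cells for the 24 h blots. At 72 h, add detergent, count all nuclei, and express death relative to that total, remembering that proliferation makes early percentages approximate. Average the wells within each experiment, giving three replicates.

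Apoptosis should show BAX induction, p17 caspase-3 and 89 kDa PARP1, with shrinkage and blebbing before SYTOX entry. The inhibitor arm should show BAX induction, intact PARP1 and later SYTOX entry without that morphology. A partly processed caspase-3 band around 19–20 kDa can persist without meaningful activity, so give PARP1 more weight.

The assignment would fail if the inhibitor merely postponed apoptosis beyond your blot. However, Q-VD-OPh is stable, irreversible and usually effective at 10 μM, and your movies cover the later deaths, where a return of blebbing and fragmentation would be visible.

The design therefore holds. Call death with PARP1 cleavage and apoptotic morphology apoptosis, and call death above control levels with neither feature caspase-independent. SYTOX establishes that cells died, while the blots and morphology tell you how.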